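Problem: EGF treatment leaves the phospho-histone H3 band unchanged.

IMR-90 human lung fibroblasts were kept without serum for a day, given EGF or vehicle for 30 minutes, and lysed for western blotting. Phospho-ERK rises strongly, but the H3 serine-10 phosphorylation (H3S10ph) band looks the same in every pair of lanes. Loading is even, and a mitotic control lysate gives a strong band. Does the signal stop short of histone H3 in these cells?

A flat band can result when phosphate is added to tails the antibody cannot bind. In starved human fibroblasts, the detectable EGF response occurs on H3 dimethylated at lysine 9 (H3K9me2S10ph), and that neighboring modification blocks many H3S10ph antibodies. Neither a mitotic control nor phosphatase treatment reveals this gap.

Remedy:

1. Obtain an H3K9me2S10ph antibody. Test it and your current antibody on nitrocellulose spotted with 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides. The new antibody should bind only the last.
2. Confirm matching cell cycle profiles, since mitotic cells carry abundant dual mark.
3. Rerun the lysates on parallel BSA-blocked blots for H3K9me2S10ph, conventional H3S10ph and total H3, each within its linear range.
4. Divide each signal by its loading control, then by the mean normalized vehicle value. Report the marks separately.

A rising dual mark means H3 responded, even if the original band stays flat. Findings differ among laboratories, so check both marks in your cells before accepting this explanation or reporting no change.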